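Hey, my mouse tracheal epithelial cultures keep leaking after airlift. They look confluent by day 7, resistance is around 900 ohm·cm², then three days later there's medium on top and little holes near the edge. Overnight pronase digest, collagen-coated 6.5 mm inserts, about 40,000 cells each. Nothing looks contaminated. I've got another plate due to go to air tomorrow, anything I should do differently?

My best bet is that the sheet is still thin at the rim and pulls apart at air. A reading of 900 ohm·cm² is respectable, but doesn't guarantee a sturdy edge. Check the whole perimeter tomorrow, and unless the cells are small and tightly packed, wait two or three days for resistance to hold above about 1,000 after blank subtraction.

- Too much basal medium pushes fluid through weak spots. Use about 350 to 400 µL, enough to wet the underside without bubbles.
- Suction easily damages the edge, especially if the holes appear where your tip goes. Pipette off apical fluid by hand without touching the membrane.
- Drying is likelier if outer wells fail first. Fill spare wells with sterile PBS and check the water pan.
- If you withdraw Y-27632 and change medium at airlift, try switching a day or two earlier while still submerged.

If the edges look good, lift half tomorrow and half later to test timing. Small holes often close after two or three days submerged in proliferation medium, and slight early seepage without holes only needs removing daily.

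If both halves fail, seed 60,000 to 80,000 viable cells next prep, after three to four hours of preplating to remove fibroblasts, and make sure the collagen reaches the rim.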